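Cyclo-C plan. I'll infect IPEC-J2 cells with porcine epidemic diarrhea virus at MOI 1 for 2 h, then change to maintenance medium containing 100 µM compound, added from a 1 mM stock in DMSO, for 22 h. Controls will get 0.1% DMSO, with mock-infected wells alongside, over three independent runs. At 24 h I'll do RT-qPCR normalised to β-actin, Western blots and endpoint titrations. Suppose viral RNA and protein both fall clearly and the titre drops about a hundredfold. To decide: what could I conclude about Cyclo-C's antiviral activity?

If I imagine this result later proving wrong, with healthy vehicle wells and clean mocks, I need something that only the treated wells received besides Cyclo-C. That takes me back to the dilution. Getting 100 µM from a 1 mM stock is a tenfold dilution, so the treated wells contain 10% DMSO. The controls contain 0.1%, a hundred times less.

Is that enough to matter? Most cultured cells tolerate roughly 0.1 to 0.5% for a day, and stress becomes common at a few percent. Ten percent is about 1.4 M, a concentration used for freezing cells. Over 22 hours at 37 °C, I would expect it to disturb membranes, suppress metabolism and protein synthesis, and probably kill or detach much of the IPEC-J2 monolayer. Those cells would make far less virus, so the solvent alone could easily explain a hundredfold fall in titre.

Would normalising to β-actin rescue me? It corrects for how much material I recover, but it cannot tell me whether the remaining cells could support replication. Viral RNA has to be amplified over those hours while actin RNA and protein are already present, so the ratios can fall sharply in damaged cells. All three readouts would agree for the same reason, and each independent run would reproduce the error. Unless the stock concentration is a typo, this problem is close to certain.

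So I could conclude nothing about Cyclo-C's own antiviral activity. It may be active, but the drop would be expected from the DMSO alone. I would make a 100 mM stock to give 0.1% DMSO or, if solubility is limiting, a 20 mM stock with 0.5% in every well. Simply raising the control to 10% would only compare two damaged cultures. I would then run a dose series alongside viability measurements in uninfected cells over the same 22 hours, and claim activity only where virus falls against matched vehicle while the cells stay healthy.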